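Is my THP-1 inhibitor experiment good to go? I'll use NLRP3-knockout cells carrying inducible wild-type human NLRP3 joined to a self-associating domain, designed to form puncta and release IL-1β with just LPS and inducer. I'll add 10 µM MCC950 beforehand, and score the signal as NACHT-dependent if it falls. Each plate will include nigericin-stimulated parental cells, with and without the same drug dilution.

Most people would ask whether the MCC950 stock is still good, but your parental wells will reveal that.

I'd look harder at the two routes to activation, one through a normal stimulus and the other through engineered self-association. Potency established by the first route needn't carry over to the second. If a drug acts by keeping a protein closed, pressing many copies together may open them in spite of it.

Here the self-associating domain supplies the pressure, and NACHT is what MCC950 has to keep closed. Your parental control could respond perfectly while the fusion carries on, and your scoring rule would call a NACHT-dependent signal independent.

In mouse macrophages, scaffolds that make NLRP3 active without a trigger can make it resistant to MCC950, probably by loosening the closed conformation. Wild-type sequence and dosing before expression don't prevent this, yet other NLRP3 inhibitors work. The evidence covers only a few mouse fusions, so for human NLRP3 it is a suspicion to test.

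Before running, expand MCC950 to 0.1–10 µM and add series of oridonin and CY-09, taking the mouse ranges of 0.5–2.5 µM and 1.5–6 µM as starting points. Apply them 30 minutes before LPS and inducer. Include a trimerized pyrin domain line to expose doses that act outside NACHT, and a Walker A version of the fusion, which can't bind ATP. Score the signal as NACHT-dependent if selective doses reduce it and the mutant is inactive, whatever MCC950 does.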